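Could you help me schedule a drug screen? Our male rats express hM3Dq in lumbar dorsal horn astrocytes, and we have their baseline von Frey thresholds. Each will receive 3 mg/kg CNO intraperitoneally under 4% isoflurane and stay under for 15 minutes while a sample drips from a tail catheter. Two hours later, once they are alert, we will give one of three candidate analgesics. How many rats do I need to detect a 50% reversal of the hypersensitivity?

On this schedule, you may have no hypersensitivity to reverse. Touch and movement during the first minutes of astrocyte activation appear to decide whether nociceptive synapses strengthen or weaken. Rats lying anesthetized through that period will probably test near baseline, even after waking, so every candidate could look useless.

Move the blood collection to another day. Inject habituated rats awake, release them immediately, handle them identically, and record their activity for at least 15 minutes.

Pilot this with hM3Dq and control-vector rats, all given CNO, testing at 1.5, 4.5, 24 and 48 hours. The effect is the mean change from baseline in hM3Dq rats minus that in controls. Choose a treatment window in which it is stable.

Let d be half that effect and s the standard deviation of individual changes. For 80% power at a two-sided 5% level, you need roughly 16s²/d² rats per group, and more after correcting for three comparisons.

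The sensory explanation rests mainly on recordings, so check your original schedule alongside the awake pilot if you hope to keep it.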